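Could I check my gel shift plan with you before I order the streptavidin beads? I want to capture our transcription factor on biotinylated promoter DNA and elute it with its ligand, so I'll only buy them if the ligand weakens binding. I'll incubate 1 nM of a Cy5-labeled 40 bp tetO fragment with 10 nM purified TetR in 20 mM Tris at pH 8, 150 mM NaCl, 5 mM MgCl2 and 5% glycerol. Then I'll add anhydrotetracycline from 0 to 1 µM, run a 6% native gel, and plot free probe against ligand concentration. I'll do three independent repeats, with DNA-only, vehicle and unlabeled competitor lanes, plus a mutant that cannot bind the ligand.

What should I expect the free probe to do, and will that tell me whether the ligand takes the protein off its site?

With 10 nM TetR and 1 nM probe, most of your DNA should be shifted before any ligand goes in, because the protein is in excess and binds tetO tightly at this salt concentration. Anhydrotetracycline binds TetR as a magnesium complex and moves the DNA-binding heads into a spacing that fits the operator poorly. You have supplied plenty of magnesium, so I expect free probe to rise and level off near the DNA-only value, probably by a few tens of nanomolar ligand. The midpoint will largely reflect how much protein you have to fill, so it won't be a binding constant, but your purchase doesn't depend on one.

The released protein could settle on DNA nonspecifically and keep the probe shifted. With only 40 base pairs, 10 nM protein and 150 mM salt, though, that should be negligible. The ligand could intercalate into the DNA or alter its signal, but 1 µM is low for that, and its own fluorescence lies far from the Cy5 channel. Your mutant would also expose any such effect, since it should stay bound across the series. The vehicle lane covers the solvent, and the competitor shows that the shift is reversible binding.

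Once the sample enters the gel, free ligand and magnesium separate from the protein, so you might wonder whether TetR could recover and rebind. The ligand is held very tightly, however, and the free probe quickly runs ahead of the protein. Complexes might also fall apart during the run, but you would see that in the lanes without ligand. Plotting free probe helps here, because its return shows that DNA was actually released, whereas a fading shifted band might only mean that material had stuck in the well.

So yes, rising free probe with wild-type protein, and none with the mutant or vehicle, will tell you that the ligand takes TetR off its site. I'm very confident that is what you'll see. Run it as planned, and order the beads when you have that result.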